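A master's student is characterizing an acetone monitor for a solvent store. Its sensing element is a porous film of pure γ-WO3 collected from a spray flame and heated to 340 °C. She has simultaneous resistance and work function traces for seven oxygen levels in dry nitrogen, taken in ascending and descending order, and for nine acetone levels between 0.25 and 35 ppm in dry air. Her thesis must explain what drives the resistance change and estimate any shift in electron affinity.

Question 1. Can she take the oxygen traces as a measure of pure band bending?

Answer. She cannot assume so. Excluding water does not ensure that electron affinity stays fixed, and undoped γ-WO3 from a flame can yield an R–φ curve that changes direction as oxygen is added. A tentative explanation is that molecular oxygen alters surface dipoles with little effect on conduction. Support is limited, so her own film must settle whether the reference works. After proving the apparatus on SnO2, she should view R and φ individually against oxygen level. Both must increase, both must return in the descending run, and ln R must be linear in φ. Otherwise she should leave the series unfitted, because any line would depend on which points she favored.

Question 2. If the oxygen series fails, what can still reveal how the sensor works?

Answer. The acetone series can, since it was collected at fixed oxygen and may be log-linear despite that failure. She should reference both signals to clean dry air and fit ln(R/R_air) = Δφ/(mkT). At 340 °C, kT is about 53 meV, making one resistance decade worth about 122m meV. A good line with m in the neighborhood of one fits the picture of transport governed by depletion. A much smaller m hints that band bending is not the whole account. She would then need to rule out probe noise and obtain spectroscopic evidence before invoking subsurface states or affinity.

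Question 3. What may the thesis claim about electron affinity?

Answer. A definite value from Δχ = Δφ − m_ref·kT·ln(R/R_air) requires an unchanged bulk and a reference slope validated independently. Inserting acetone's own m would give roughly zero by construction, because any proportional dipole shift is already inside that slope. Simply assuming one is also risky: if the true value were a third higher, she would infer a spurious affinity decrease of about 40 meV per tenfold resistance drop. Lacking a reference, she should repeat the calculation across plausible slopes and state the range.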